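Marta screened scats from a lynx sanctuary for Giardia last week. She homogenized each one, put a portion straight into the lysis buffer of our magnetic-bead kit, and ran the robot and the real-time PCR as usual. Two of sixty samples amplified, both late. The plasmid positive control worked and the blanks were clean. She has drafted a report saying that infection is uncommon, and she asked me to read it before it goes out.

Her negatives are doubtful, because direct feline fecal extracts can almost all inhibit PCR, which a clean plasmid control cannot reveal. In a fume hood, she should shake 100 mg with 1 mL of 2:1 chloroform:methanol in a resistant tube, centrifuge, discard both liquids, dry the solids at 40°C and extract them. Lipids dissolve while DNA mostly stays behind, so amplification may come three to four cycles sooner. This is unproven for lynx, so she should first check, with and without washing, that spiked control DNA amplifies earlier and her positives amplify no later.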